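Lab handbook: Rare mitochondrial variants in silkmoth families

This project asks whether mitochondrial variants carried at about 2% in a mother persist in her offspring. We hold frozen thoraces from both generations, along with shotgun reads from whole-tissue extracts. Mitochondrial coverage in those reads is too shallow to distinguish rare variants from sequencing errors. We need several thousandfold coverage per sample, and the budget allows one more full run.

The usual enrichment clears nuclei at 1,000 × g and sequences the next pellet, but much moth thorax nuclear DNA escapes that clearing. A 6,000 × g pellet should therefore add no depth for variant calling.

1. Homogenize in cold isotonic sucrose buffer to preserve organelles, reserving some as a baseline.
2. Remove debris at 1,000 × g. Run all spins for 10 minutes at 4 °C to limit degradation.
3. Spin the supernatant at about 6,000 × g to drop the remaining nuclear material. **Keep the liquid.**
4. Spin that liquid at 13,000 × g and extract this pellet, which holds the enriched mitochondrial DNA.
5. Compare both pellets with the baseline by mitochondrial and single-copy nuclear qPCR, since appearance cannot reveal purity.
6. Sequence a pilot before allocating depth, because most reads will remain non-mitochondrial.

These forces may not transfer between species. On spare moths, first try 2,000, 4,000, 6,000 and 8,000 × g at step 3. Choose the best final mitochondrial-to-nuclear ratio that leaves enough DNA, checking that single thoraces suffice.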